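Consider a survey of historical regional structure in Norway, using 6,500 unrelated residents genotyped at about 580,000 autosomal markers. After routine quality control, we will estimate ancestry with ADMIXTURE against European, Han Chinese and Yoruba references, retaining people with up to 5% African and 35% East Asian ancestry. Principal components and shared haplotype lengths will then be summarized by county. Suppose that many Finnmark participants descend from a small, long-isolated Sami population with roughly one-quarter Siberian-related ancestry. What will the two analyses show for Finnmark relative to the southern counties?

Let's first see who gets through the filter. With these references, ADMIXTURE will assign much of the Siberian-related ancestry to the Han component, its nearest available proxy. Someone of entirely Sami descent should score around 25% or somewhat less, and people of mixed descent lower still. Our 35% cutoff therefore keeps the people carrying the historical signal.

Could it also admit people with recent East Asian ancestors? Someone with one East Asian parent scores about 50% and is excluded, but someone with one such grandparent scores about 25% and stays. To change the county picture, these people would have to be numerous and concentrated in Finnmark, or common enough in the south to mask the contrast. They are more likely to be a small scattering, largely in cities. We could also recognize them by their very long East Asian ancestry tracts and lack of haplotype sharing with the northern cluster, so they are unlikely to mislead us.

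Now we draw the two signals. Siberian-related ancestry and drift both shift allele frequencies, which PCA detects. Separately, a small, isolated population repeatedly inherits chromosomes from the same few ancestors, which produces long shared haplotypes. We might wonder whether admixture cancels this by adding diversity, but the mixture is old, and subsequent isolation makes people share segments of either origin. Removing close relatives leaves that distant relatedness intact.

We therefore expect Finnmark to stand well apart from the southern counties on a leading component, probably the first, with individuals spread along a cline according to their Sami ancestry. If we include the references, that displacement will point partly toward the Han samples. Finnmark should also show greater total haplotype sharing and longer shared segments within the county than is typical in the south, with relatively little sharing between the two regions. Together these reflect old Siberian-related ancestry and a small effective population size.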